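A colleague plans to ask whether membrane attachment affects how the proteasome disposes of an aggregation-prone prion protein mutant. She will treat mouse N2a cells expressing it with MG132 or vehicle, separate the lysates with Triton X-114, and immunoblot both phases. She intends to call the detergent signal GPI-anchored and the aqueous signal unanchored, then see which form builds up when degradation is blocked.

The treatments are sensible, but the labels need their own test. In N2a cells, some aggregation-prone mutants that carry an anchor leave a substantial minority of their molecules in the aqueous phase, although wild-type protein goes overwhelmingly into detergent. An aqueous band that grows with MG132 would therefore not establish a buildup of unanchored protein.

She should hold each lysate in 3 M guanidine hydrochloride for 45 minutes at room temperature, which lets these mutants enter detergent almost completely. Next she should dilute with Triton X-114 buffers to about 0.5 M guanidine, separate at 37°C, and discard the aqueous layer. That separation is essential, because phosphatidylinositol-specific phospholipase C (PIPLC) has no visible effect in the merely diluted mixture.

The detergent layer is then rediluted, cleared on ice, incubated with or without 8 U PIPLC for 2.5 hours at room temperature, and separated again. Enzyme-dependent loss from detergent demonstrates anchored molecules, though it does not measure their share. I recommend adding this digest to both treatment arms and dropping the label "unanchored."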